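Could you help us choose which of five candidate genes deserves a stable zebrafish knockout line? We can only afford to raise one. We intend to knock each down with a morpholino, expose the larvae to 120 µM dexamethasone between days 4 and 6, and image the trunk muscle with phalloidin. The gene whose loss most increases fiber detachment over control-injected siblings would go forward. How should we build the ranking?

Detachment counts come from fibers pulling away from somite boundaries, and your treatment alone generally leaves them looking intact despite inducing atrophy genes. Your candidates could all tie at zero. Finish with one hour at 39 °C, larvae awake, then fix and count blind. This workable challenge produces mild detachment in treated wild types and more in ubl5 morphants, though your candidates may differ. Include vehicle and unheated groups for every injection. Rank by the detachment dexamethasone adds in heated larvae, relative to control-injected siblings, and choose your gene for susceptibility under heat challenge.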